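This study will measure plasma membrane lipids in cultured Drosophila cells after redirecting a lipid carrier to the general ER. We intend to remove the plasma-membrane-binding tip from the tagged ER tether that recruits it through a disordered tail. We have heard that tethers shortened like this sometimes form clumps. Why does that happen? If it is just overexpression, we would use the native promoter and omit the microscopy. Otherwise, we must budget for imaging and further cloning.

**Rationale.** The cause is only partly understood. In yeast, BFP-tagged Ist2 lacking its plasma-membrane-binding end mislocalizes and looks aggregated even with its native promoter at low copy. Loss of C-terminal attachment causes the mislocalization, and an unrelated lipid anchor corrects it. The tail may aggregate unless held at both ends, but that has not been shown, and the effect could be peculiar to those constructs. Labs also report different outcomes.

**Decision.** A native promoter is no guarantee for our fly protein, so we will use it and also budget for imaging and cloning.

**Qualification.** We will image several independent lines beside the full-length tether, with an ER marker and a CAAX-anchored truncation for comparison. To qualify, the unanchored construct must spread evenly through the ER and nuclear envelope, be intact on a blot, and recruit the carrier. If it fails, we will first try another tag or cut point, or a graft of the binding region onto another ER protein, applying the same criteria to these unproven designs.

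**Interpretation.** We will attribute lipid changes to carrier relocation only in qualifying lines.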